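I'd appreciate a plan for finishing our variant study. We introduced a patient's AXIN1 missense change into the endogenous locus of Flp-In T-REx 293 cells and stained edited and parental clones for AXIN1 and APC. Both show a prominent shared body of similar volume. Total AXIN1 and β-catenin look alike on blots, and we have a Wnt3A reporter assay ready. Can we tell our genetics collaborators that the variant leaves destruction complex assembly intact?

Hold that conclusion for now. Your cells derive from HEK293, whose adenoviral E1B-55k can corral endogenous AXIN1, APC, DVL2 and tankyrase, usually into one 1–4 µm aggregate next to the nucleus. A variant that assembles poorly might still be collected there, making the genotypes look alike. Normal blots do not exclude this. Findings in engineered derivatives are inconsistent across laboratories, so begin with your own clones.

1. Establish what the bodies are. Co-stain E1B-55k with AXIN1 and APC, using directly labeled antibodies if necessary, and count positive bodies in each clone. Location cannot settle their identity. Also pair E1B-55k with γ-tubulin, as some bodies overlap centrosomes and their origin remains uncertain.

2. Split the measurements. Use E1B-55k-negative cells to fix the cutoff, create a 3D mask, and fill its cavities so that the core inside the viral protein shell is included. Allow a margin for resolution and channel misalignment. Record overlapping objects separately, and only then threshold the faint foci. Inspect the overlays, because this rule lacks formal validation.

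3. Reduce the cause. Give both genotypes a control siRNA or one of two independent E1B-55k siRNAs, verifying by immunoblot around 72 hours later. Note which bodies persist, including centrosomal ones, and include residual E1B-55k rods in the mask.

4. Compare the genotypes again. Measure aggregates, other foci and diffuse fluorescence in at least 100 cells per condition. The foci are only candidate complexes, and native ones may escape confocal detection.

5. Carry the knockdown into your reporter assay. Depletion can roughly halve maximal Wnt3A induction while resting protein totals barely move, so compare genotypes within each siRNA condition.

6. Test the variant in an unrelated line with working WNT signaling and no E1B-55k. Give this result the most weight when you write to your collaborators, because image processing cannot undo sequestration.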